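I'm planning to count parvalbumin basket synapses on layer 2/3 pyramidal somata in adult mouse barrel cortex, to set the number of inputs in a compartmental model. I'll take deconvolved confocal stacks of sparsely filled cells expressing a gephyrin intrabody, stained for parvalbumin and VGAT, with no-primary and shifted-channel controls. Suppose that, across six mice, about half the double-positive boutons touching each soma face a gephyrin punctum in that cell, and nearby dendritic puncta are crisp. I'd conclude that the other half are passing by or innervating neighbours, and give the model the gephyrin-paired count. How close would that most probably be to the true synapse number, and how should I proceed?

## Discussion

The paired count equals the synapse number only if nearly every real somatic synapse shows a detectable intrabody punctum. The controls do not test this. Omitting primary antibody measures background staining, and shifting channels measures chance overlap, so both address false positives. Agreement across six mice would equally reproduce a systematic failure of detection.

Some unpaired boutons surely belong to neighbours, because confocal resolution cannot prove membrane contact. Half seems too many, though. Parvalbumin basket terminals are specialised for contacting somata, and a VGAT-filled swelling pressed against a pyramidal cell body is a strong candidate for a synapse on it. Parvalbumin-positive thalamic axons are largely excluded by the VGAT requirement.

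Crisp dendritic puncta show that the probe works, but they do not establish its sensitivity at the soma. There, small clusters must be detected against a larger volume of unbound probe, often beside a bright nucleus if the intrabody is transcriptionally regulated. Synapses on the upper and lower surfaces also suffer from poor axial resolution. In addition, gephyrin content varies among inhibitory synapses, and perisomatic receptors can be supported by other machinery, including the dystrophin complex. A bouton without visible gephyrin may therefore still transmit, though reports disagree on how common such synapses are.

The paired count is most probably a substantial underestimate, perhaps approaching twofold, with the truth nearer the total number of closely apposed boutons. The direction of this bias is more certain than its size, and the unpaired half should not yet be labelled as passing by.

The next step is to calibrate a subset of somata with a gephyrin-independent measure, ideally correlative electron microscopy, or otherwise GABA-A receptor staining with expansion microscopy to assign each cluster to the correct cell. Use the confirmed synaptic fractions of paired and unpaired boutons to correct the counts. Until then, run the model at both counts, treating the paired one as a likely lower bound.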